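A faint band on a blot can persuade a hurried reader that cells are secreting less of the lipid carrier ApoE. They may only be adding more sialic acid to it. One antibody sees that form poorly, possibly because the sugar covers its site, and removing the sugar strengthens the band.

The bacterial glycolipid lipoarabinomannan likewise becomes easier to detect once its ester groups are removed, probably because they obstruct antibodies. In each case, a chemical attachment makes something seem scarcer than it is.

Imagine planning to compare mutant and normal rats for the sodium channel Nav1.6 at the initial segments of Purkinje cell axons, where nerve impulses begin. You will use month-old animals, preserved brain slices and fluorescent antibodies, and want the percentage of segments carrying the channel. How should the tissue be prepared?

Preservation makes chemical attachments too, this time by the experimenter's hand, so the sensible move is to choose them carefully. In mice, paraformaldehyde probably masks the channel, and an apparent mutant shortage can disappear with glyoxal fixation and a better antibody. Rats might yield the same false shortage, but that needs checking.

Run a pilot with 3% glyoxal, 0.75% acetic acid and 20% ethanol at pH 5.0, seeking an antibody that labels nearly all normal segments. The usual landmark, ankyrin-G, crowds the adjacent granule layer, so check whether Kv1.2 marks the tuft of terminals around each segment in both rat groups. Then compare fixatives with antibody and landmark held constant, and treat any deficit confined to paraformaldehyde as unconfirmed.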